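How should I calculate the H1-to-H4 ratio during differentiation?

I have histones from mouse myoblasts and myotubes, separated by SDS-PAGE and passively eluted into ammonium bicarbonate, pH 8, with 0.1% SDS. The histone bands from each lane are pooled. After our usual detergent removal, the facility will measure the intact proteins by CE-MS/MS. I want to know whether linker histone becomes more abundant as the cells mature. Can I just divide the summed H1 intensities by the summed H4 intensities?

Best answer: That ratio depends on your cleanup, so settle that first. The usual acetone precipitation can leave H1 undetectable in these eluates while favoring H4. It also splits signals into +98 Da satellites, probably because acetone condenses in base into products that react with protein. Neither ice nor speed is a reliable cure.

Use trichloroacetic acid (TCA), which retains H1. Add one-third volume of 100% (w/v) TCA dropwise, mix, leave on ice for 30 minutes, and spin at 10,000 × g for 10 minutes at 4 °C. Wash the acidic pellet twice with ice-cold acetone and air-dry it. Dissolve it in LC-MS water, vacuum-dry, and only then add 50 mM ammonium acetate, pH 9.

TCA favors H1 over H4, so you still need a correction. Process a five-histone standard at your load and measure each band's final recovery on a gel. Then multiply your observed H1/H4 ratio by H4 recovery divided by H1 recovery before comparing stages. Supporting evidence is limited, so also check the standard's spectra before and after processing for H1 loss and new satellites.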